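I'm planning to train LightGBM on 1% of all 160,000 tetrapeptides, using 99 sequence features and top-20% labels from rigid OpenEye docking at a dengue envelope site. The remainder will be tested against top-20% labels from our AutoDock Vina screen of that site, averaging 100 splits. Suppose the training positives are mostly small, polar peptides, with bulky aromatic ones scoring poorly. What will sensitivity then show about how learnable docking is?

Each split supplies 1,600 training peptides, about 320 of them OpenEye positives. Sensitivity is then measured on roughly 31,700 Vina positives among 158,400 peptides. A model that randomly called 20% positive would recover about 6,300, giving 20% sensitivity. Doing better requires the two programs to favour similar peptides.

The stated pattern suggests that they do not. Tetrapeptides span 17 to 57 heavy atoms, averaging about 35. In rigid docking, a preference for small, polar sequences plausibly means that pocket space or suitable pregenerated conformers run out as size increases, so bulky peptides clash. Vina adjusts torsions during its search, and its contact and hydrophobic terms tend to reward additional atoms, while its flexibility penalty is relatively kind to rings. About 48% of the library contains phenylalanine, tyrosine or tryptophan, and 11% contains at least two such residues, easily enough to dominate Vina's top fifth. A tightly enclosed site and search box could make Vina favour small peptides too, but it can usually extend part of a peptide into solvent.

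Training size is a much smaller concern, since 320 positives should readily reveal a size and polarity trend. Learning that trend better would only bring the model closer to the overlap between the two programs' top sets. Likewise, averaging 100 splits cuts the sampling error of the mean about tenfold but leaves their disagreement intact.

Sensitivity will therefore most likely fall below chance, perhaps to roughly 0–10%, even if the model has learned OpenEye very well. It will mainly measure disagreement between the docking protocols and say almost nothing about learnability. First cross-tabulate the two label sets, where chance overlap is 6,400 of 32,000, and plot each score against heavy-atom count. Then measure learnability by training and testing within each program, reporting the cross-program result separately as transfer.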